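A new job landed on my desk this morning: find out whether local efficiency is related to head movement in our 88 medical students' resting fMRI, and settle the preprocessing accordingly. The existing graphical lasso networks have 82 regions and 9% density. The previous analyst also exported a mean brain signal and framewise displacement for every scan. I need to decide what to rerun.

Nine percent is within the roughly 5–25% stretch where graphical lasso alone picks up motion; only denser graphs mostly escape. Making the mean signal an 83rd node would be easy, but I'd expect identical motion relationships, conditioning notwithstanding. To shrink them, I need it gone before fitting.

I'll regress each region on an intercept and that signal, then rebuild from the residuals at matched density. The originals stay, since regression can skew group differences. This isn't widely replicated, so I'll compare the two efficiency–displacement correlations with a paired bootstrap over students.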